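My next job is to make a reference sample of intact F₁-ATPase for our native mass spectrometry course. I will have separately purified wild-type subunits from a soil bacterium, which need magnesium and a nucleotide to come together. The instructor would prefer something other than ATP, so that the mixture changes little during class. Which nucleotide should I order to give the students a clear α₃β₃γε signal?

The usual pick is AMP-PNP, but resisting hydrolysis doesn't guarantee whole rings. Reconstituted Acetobacterium woodii F₁ shows nothing above α₂β₂γε in native spectra with it, and nobody knows why. ADP and ATPγS both give full rings there, so I can't blame a lack of hydrolysis. Labs' findings vary, and my species may differ, so I need to run each candidate alongside an ATP sample and check any absent ring in solution. I'll order ADP, and use it for the course once I have seen three αβ pairs.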